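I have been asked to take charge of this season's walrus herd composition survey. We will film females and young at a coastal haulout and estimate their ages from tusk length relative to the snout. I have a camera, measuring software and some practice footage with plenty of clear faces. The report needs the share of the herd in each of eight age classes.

My first impulse is to pause at a good profile and measure it. But the image shows true length multiplied by the cosine of the tilt out of the image plane. At 25 degrees, a tusk-to-snout-width ratio of 0.70 reads as 0.63, and a 6–9-year-old becomes a 4–5-year-old. I would probably miss that tilt in a lone still. Tusk tilt only shortens, so measuring more animals will not cancel it.

1. I will sample throughout the herd, because dependent young gather near the water.

2. I will select animals randomly from one frame, with about 40 seconds recorded on either side.

3. Above all, I will compare frames for every animal, however good the first looks, and measure where the tusk is most nearly perpendicular to my sightline.

4. I will divide by snout width in frontal views or depth in side views. Female classes 2, 3, 4–5, 6–9, 10–15 and over 15 start at 0.10, 0.27, 0.45, 0.65, 0.94 and 1.27 for width, and 0.09, 0.36, 0.66, 1.05, 1.59 and 2.13 for depth. Calves and yearlings go by body size.

5. I will place unmeasurable animals visually in 0–2, 3–5 or 6+ where possible, or the youngest will be underrepresented.

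6. I will score a subsample on both first acceptable and best frames. For each initial class, I will report the proportion changed and mean signed change with a bootstrap interval, then pool unstable classes.

Searching might alter a third of the eight-class assignments but only around one in twenty broad ones. These expectations are too uncertain to serve as corrections, hence my check. Wherever I have just one still, I will emphasize broad classes and flag the likely young skew. Even perfect views will leave natural overlap between neighboring ages.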